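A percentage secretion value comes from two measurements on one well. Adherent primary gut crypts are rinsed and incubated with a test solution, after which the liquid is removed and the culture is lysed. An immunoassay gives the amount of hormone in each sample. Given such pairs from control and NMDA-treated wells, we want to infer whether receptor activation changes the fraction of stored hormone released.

Let a well contain hormone H and release a fraction f. The supernatant holds fH. If a fraction d of the cells detaches late in the incubation and is discarded, the lysate holds (1 − d)(1 − f)H. Therefore:

Apparent secretion (%) = 100f / [f + (1 − d)(1 − f)].

This equals the true percentage only when d is zero. For small f, losing half the cells nearly doubles it.

Now consider the buffer. Eliminating Mg²⁺ is the obvious way to unblock NMDA channels, yet it can quickly raise d in established crypts, even with calcium supplied. GLUTag cells withstand the omission, so they cannot be used to estimate d.

It follows that rinses and incubations should retain 1.2 mM Mg²⁺ until less is shown to be harmless. The dependence of d on Mg²⁺ is unmeasured, so estimate it as 1 − (final crypt count / initial count) in fixed fields during full mock assays at 1.2, 0.6, 0.3 and 0.1 mM. Take the lowest concentration matching 1.2 mM for d, LDH leakage, and unstimulated and forskolin/IBMX-evoked secretion. Some block will persist, so a null result cannot exclude working receptors.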